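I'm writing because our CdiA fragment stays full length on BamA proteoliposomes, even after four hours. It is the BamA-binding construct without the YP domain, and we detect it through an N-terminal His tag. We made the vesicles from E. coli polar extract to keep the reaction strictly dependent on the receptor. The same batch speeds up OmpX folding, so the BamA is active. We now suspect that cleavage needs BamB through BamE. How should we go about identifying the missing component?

CdiA cleavage depends on the surrounding lipid in a way that BamA's folding activity does not predict. The fragment appears to bind BamA and then insert on its own, so vesicles that fold OmpX can still leave it uncut. Polar extract behaves this way. Before purifying more subunits, repeat the experiment in DMPC.

You will keep your receptor dependence. Empty DMPC vesicles cleave roughly one molecule in ten, while BamA should bring that to seven in ten or better. Only saturated C10–C14 PCs are known to work, with the shorter ones less effective. DMPC's thickness resembles that of the outer membrane, although that explanation is unproven.

1. Prepare 200 µl of 10 µM BamA in Tris-buffered saline (pH 8, 0.03% dodecyl maltoside) and a buffer-only twin. Give each 40 µl of DMPC, sonicated in water at 20 mg/ml.
2. Ice them for five minutes, dilute each with 8 ml of buffer lacking detergent, and keep them cold for half an hour.
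3. Collect the vesicles at about 250,000 × g for two hours, then resuspend in 200 µl with just enough sonication to turn them translucent.
4. Start the reaction by diluting CdiA from urea to 1 µM into about 2.5 µM reconstituted BamA, or the equivalent empty vesicles. Hold it at 25 °C, as the lipid melts only a degree lower.
5. Withdraw samples over four hours, blot for His, and express the cleaved band as a fraction of both bands together.
6. Confirm that a receptor-binding mutant drops to about background and that a cleavage-site mutant remains full length.

Should cleavage still lag, spin down a 30-minute sample and wash it with carbonate. About four fifths of the CdiA should stay with the membranes if insertion is normal. If DMPC restores cleavage, the other subunits are unnecessary in this system, though membranes with lipopolysaccharide remain an open question.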